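Liquid from boiled bacterial spores can absorb strongly at 270 nm even when they hold almost no dipicolinic acid, the compound that reading is meant to measure. Something unidentified absorbs there too, and a buffer blank misses it. Each preparation needs an unboiled control and a more specific assay.

My other reading was on cytometry. The inhibitor trans-Ned 19 can shine into the green reporter channel, so that negative cells score positive unless thresholds come from equally dosed negatives. In both cases the ordinary blank lacks something that the detector sees.

Now for my own job.

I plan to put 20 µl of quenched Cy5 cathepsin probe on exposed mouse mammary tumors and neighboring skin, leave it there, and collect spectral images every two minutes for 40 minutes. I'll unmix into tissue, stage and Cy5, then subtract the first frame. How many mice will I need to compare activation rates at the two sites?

My images will also contain something I haven't accounted for, the unreacted reagent. Unlisted light gets credited to whatever it most resembles. Intact probe still glows, so it is my counterpart of the spores' absorber and the fluorescent drug. A matched blank won't suffice here, though, because the liquid moves. Pooling will exaggerate activation and drainage will hide it, and I would be sizing my groups on variation in puddles.

Intact probe can have a measurably different spectrum from activated probe, so I'll unmix it as its own component. In a pilot I'll record it on skin immediately after application, record activated probe on tumor at its peak, around 30 minutes, and subtract each site's pre-probe autofluorescence. The shift is known for only one probe, so my peak-normalized references must differ by more than replicates do. If they do, I'll calculate mouse numbers from the activated component alone, per unit treated area.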